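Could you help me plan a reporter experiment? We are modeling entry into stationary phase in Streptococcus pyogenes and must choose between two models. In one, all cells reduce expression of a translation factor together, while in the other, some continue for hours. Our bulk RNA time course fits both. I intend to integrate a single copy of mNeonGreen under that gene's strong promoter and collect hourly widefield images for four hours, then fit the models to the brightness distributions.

Build the reporter with your species' ssrA degradation tag, replacing its last three residues with LDD. Avoid the standard ASV compromise, which would push cells so close to background that two populations could look like one. LDD is often assumed not to degrade, but in S. pyogenes it remains visible and roughly halves within three hours once translation stops. Support for that rate is limited, so measure it by blocking translation at arrest, after confirming visibility against promoterless cells. Put your measured decay into both models, and look for untreated cells that stay brighter than the blocked population.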